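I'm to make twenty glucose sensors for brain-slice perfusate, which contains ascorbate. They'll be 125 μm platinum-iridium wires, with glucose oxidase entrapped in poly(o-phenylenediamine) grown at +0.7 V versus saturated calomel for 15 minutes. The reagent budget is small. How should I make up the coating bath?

One deposition has two jobs here: making a barrier and capturing a catalyst. A layer that stops growing once it insulates can finish the first job with the second barely done, and the proportions in the bath needn't tell me what gets caught.

So if I stretch my supplies by diluting monomer, I could get well-sealed wires that hardly sense glucose. Going from 300 to 10 mM can cost about fiftyfold in sensitivity with ascorbate blocking intact, despite the higher enzyme-to-monomer ratio. Perhaps concentrated monomer traps more enzyme as polymer precipitates, but that's unproven, and labs disagree about the trend.

I'll start at 300 mM and save on enzyme, since 1 mg/mL can do as well as 5 mg/mL there. To check the trend, I'll also coat several wires at 100 mM, calibrate both sets with glucose, and keep the recipe with the lower ratio of ascorbate current to glucose current at perfusate concentrations.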